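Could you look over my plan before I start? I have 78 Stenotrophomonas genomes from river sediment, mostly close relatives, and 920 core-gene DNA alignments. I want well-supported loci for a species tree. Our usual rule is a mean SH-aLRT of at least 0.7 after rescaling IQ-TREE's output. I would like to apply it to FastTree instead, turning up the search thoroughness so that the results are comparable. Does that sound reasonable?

The two programs compute support differently, and for closely related Stenotrophomonas core genes FastTree's averages can be much higher. Extra searching won't bring them into line. Your rule could go from rejecting around half the loci to rejecting only a tenth, so I would change the plan.

1. Run the 920 alignments in IQ-TREE with ModelFinder and SH-aLRT, using `-fast` to save time.
2. Take each tree's mean internal support, divide by 100, and keep the locus if it reaches 0.7.
3. Look at the proportion surviving, since a filter that accepts nearly all of them achieves little. Give that proportion, the program and the cutoff in your methods.

If this is too slow, try 30–50 alignments in both programs first. You can keep 0.7 for FastTree if the same loci pass. If only the rankings agree, a shifted cutoff is worth trying, but it is unproven and needs checking on other loci. If the rankings clearly disagree, run the whole set in IQ-TREE.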